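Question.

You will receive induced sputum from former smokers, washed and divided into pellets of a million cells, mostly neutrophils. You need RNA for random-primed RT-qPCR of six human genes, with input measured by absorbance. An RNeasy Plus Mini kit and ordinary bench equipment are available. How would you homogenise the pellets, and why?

Model answer. The kit removes DNA only after its release, so the hardest cell to open matters more than the commonest. Enclosed targets escape otherwise effective treatments. Bacteria within implanted tubing, for example, can survive an antibiotic that works on split tubing, probably through restricted access.

Neutrophils lyse easily, but the accompanying sputum bacteria probably remain intact. Homogenising only the human cells leaves bacterial DNA in the product, so absorbance overestimates RNA.

I would therefore add 350–600 µL of RLT Plus and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. After centrifuging at 12,000 × g for 1 minute, I would pass the supernatant through the gDNA eliminator and purify the flow-through. Disruption before this column can render bacterial DNA undetectable, making damaging rounds of DNase unnecessary.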